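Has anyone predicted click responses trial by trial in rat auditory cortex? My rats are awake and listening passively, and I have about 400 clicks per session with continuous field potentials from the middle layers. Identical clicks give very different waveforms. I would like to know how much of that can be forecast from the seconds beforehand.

Use prestimulus voltage plus power(a–b Hz) / power(1–50 Hz) from the previous two seconds, and fit a and b per session. The standard 1–5 Hz choice reflects anesthetized cortex and can understate predictability because waking states differ across a broader range. Try a few starts from 1 Hz and endpoints from 5 to 40 Hz or beyond, cross-validating within 70% of your trials. Support for this comes from mouse barrel cortex, so the benefit in your preparation is uncertain. Check by scoring your winner against 1–5 Hz on the remaining 30%.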